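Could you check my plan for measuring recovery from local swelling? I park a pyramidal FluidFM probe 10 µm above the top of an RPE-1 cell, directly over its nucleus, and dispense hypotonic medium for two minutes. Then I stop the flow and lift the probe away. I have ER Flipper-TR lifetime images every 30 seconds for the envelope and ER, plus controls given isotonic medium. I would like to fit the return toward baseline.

Fit the recovery as planned. Retracting a pyramid is a concern after deep nuclear indentation, where it seems to add stress and raise envelope and ER lifetimes further. Such experiments call for sharpened cylinders, whose more local loading also helps expose cytoskeletal drug effects. Your tip stays 10 µm clear of the cell, so it has no indentation to withdraw from.

Set time zero when flow stops, subtract each region's baseline, and correct for changes in the isotonic controls. Fit an exponential with an offset per cell and inspect the residuals.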